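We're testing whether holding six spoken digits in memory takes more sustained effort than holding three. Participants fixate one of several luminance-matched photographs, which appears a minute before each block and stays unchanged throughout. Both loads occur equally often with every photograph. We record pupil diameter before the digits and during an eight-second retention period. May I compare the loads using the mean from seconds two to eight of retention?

Averaging a late window is standard, and its weakness is that it can miss category-specific responses beginning about 350-500 ms after an image appears, such as a brief constriction to a motion illusion. Your photograph, however, has already been visible for a minute, so no image onset falls within a trial, and your question concerns only sustained effort.

Go ahead as planned. Subtract each trial's pre-digit baseline, average seconds two to eight of retention, and compare the two loads within participants using a paired test.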